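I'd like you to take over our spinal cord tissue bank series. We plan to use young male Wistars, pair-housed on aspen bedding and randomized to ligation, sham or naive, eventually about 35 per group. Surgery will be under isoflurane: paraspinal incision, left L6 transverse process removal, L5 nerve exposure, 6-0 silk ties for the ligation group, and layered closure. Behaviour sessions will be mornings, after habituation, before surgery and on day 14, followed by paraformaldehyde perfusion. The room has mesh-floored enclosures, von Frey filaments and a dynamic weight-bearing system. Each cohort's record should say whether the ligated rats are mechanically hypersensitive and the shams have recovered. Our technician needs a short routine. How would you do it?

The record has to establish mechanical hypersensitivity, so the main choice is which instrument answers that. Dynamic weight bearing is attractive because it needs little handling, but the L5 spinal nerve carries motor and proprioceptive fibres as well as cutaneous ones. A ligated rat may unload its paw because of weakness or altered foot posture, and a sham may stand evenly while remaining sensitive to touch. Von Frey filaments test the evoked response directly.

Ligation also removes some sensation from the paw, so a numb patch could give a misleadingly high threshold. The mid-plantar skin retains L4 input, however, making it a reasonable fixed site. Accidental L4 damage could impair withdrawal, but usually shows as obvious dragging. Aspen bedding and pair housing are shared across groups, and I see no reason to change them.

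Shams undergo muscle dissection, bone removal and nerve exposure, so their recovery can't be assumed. Does a threshold cover everything that "recovered" claims? It records whether the paw withdraws, so a brief flick and prolonged licking count alike, and stronger forces go untested. Logic exposes that gap but cannot say whether it matters after two weeks. That part rests on a small amount of experimental data: shams with the transverse process removed can still respond excessively to painful forces while thresholds and stance look normal. Not every laboratory finds this, so test it in your series.

Before surgery and on day 14, have the technician test both hind paws of all rats with ascending filaments, five applications each, continuing to about 100 g and noting passive lifts. Score 0 for no response, 1 for contraction, 2 for withdrawal, 3 for moving away and 4 for licking or biting. Record ligated hypersensitivity from the fall in threshold. For shams, also compare the change in area under the score curve, above the preoperative threshold, with that in naives. Write "recovered" only when thresholds are normal and the accumulating data exclude a meaningful excess.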